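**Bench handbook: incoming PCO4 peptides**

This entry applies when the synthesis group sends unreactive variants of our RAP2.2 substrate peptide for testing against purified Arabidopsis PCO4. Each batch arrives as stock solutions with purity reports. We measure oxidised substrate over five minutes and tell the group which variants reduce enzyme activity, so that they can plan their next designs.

1. Deliver variant and substrate to PCO4 together. Earlier exposure to a mimic can boost activity several-fold, making an inhibitor appear stimulatory.
2. Test six minutes of preincubation in separate wells, because a matched vehicle control cannot remove this boost.
3. Include vehicle and unrelated peptide in both formats to reveal nonspecific effects.
4. Divide each initial rate by its format's vehicle rate. Higher ratios after preincubation suggest priming.
5. Report inhibitors from simultaneous delivery, requiring ratios below one beyond control variability. Confirm by titration in that format, since switching order can reverse the verdict.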